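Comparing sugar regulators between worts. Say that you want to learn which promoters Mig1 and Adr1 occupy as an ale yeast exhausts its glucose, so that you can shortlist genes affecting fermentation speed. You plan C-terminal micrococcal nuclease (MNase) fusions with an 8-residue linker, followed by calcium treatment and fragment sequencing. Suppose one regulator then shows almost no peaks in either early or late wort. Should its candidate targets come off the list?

An empty map may mean that the fusion does not cut. Bench experience in budding yeast is that a factor can cut strongly with a 33-residue linker and undetectably with 8. Whether that affects these regulators is unknown, so test the construct before discarding targets.

1. Build the standard fusion, joining MNase residues 83–231 through the 33-residue linker with its triple FLAG tag, as in pGZ108. Include a strain expressing free nuclear MNase at least as highly as the regulator. Verify all three strains by sequencing.
2. Grow them under conditions in which the regulator should bind. Permeabilise with 0.1% digitonin for 5 minutes at 30°C, then start cleavage with 2 mM calcium chloride. Stop aliquots with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.
3. Make the deciding comparison by running DNA taken before and 2.5 minutes after calcium on a gel. If both fusions smear more than free MNase, either will do. If only one does, use it. If neither does, check expression, permeabilisation and longer digestion, then try the other terminus. Do not substitute a prediction of the nuclease's distance from DNA.
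4. Collect a short time course of the chosen fusion and the control in each wort. About 30–40 seconds suits strong sites of abundant factors, whose signal over background falls later.
5. Select small fragments and sequence them. Multiply the fragment-end count at each base by genome size divided by mapped fragments, then subtract free MNase counts scaled the same way.
6. Average over 100 bp windows centred on oriented motifs to see the cutting pattern, then compare promoters between worts.

If you cannot run the gel, repeat the mapping with the 33-residue linker. Keep the candidate genes on the list until you have maps from a fusion that cuts.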